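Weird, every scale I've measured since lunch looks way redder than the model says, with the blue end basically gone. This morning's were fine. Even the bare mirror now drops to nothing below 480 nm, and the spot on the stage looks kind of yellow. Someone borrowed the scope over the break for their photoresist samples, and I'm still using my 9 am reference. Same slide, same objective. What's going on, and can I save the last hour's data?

Almost certainly they left a yellow filter in the illumination path. Photoresist users put one in to block the blue and UV that would expose their samples, which explains both the yellow spot and the 480 nm cutoff. Your 9 am reference was taken without it, so everything divided by that looks too red.

Before you touch the filter or lamp, record the mirror and a dark using this afternoon's settings, because that is what rescues your data. Reprocess the raw spectra against this new reference. If you only saved reflectance, divide each spectrum by the current mirror spectrum as measured against the 9 am reference.

That should recover everything from roughly 500 to 520 nm upwards, wherever the mirror signal is comfortably above the noise. Below the cutoff no light reached the sample, so mask that region rather than correcting it. You may still get a thickness if a clear peak or dip survives, but blue scales will need measuring again.

Then look in the filter sliders, the turret and the slot by the lamp housing, or ask the borrower where it went. Take it out, check that the lamp setting and apertures are as you had them, and record a fresh dark and reference. Remeasure one of this morning's scales, and if it matches, carry on.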